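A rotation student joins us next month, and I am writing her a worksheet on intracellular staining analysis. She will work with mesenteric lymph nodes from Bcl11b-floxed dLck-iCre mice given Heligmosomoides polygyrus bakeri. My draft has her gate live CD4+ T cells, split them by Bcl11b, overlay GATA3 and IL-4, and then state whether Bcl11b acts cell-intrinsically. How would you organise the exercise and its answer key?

Her overlay needs a third population, namely CD4+ cells from separate control mice infected in the same way, preferably with dLck-iCre but no floxed allele. With only your two gates, she will see similar profiles and wrongly reject an intrinsic role.

Have her compare the Bcl11b-positive cells with those controls first, looking at GATA3 levels and then at IL-4 within the GATA3-high gate. She should expect a shift towards low GATA3 and a smaller share of IL-4 producers. When she adds the deleted cells, she will see that the two knockout populations look alike because both are impaired. A shortage of IL-4 from the deleted majority is the likely reason, although positive staining does not prove that both alleles are intact.

Next, ask her to design the deciding experiment. In a mixed bone marrow chimera, CD45 markers distinguish mutant from Cre-negative control donor cells within one infected host. There, mutant cells have less GATA3 and IL-4, which shows an intrinsic defect.

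Give full marks for calling the original overlay unresolved and requesting the chimera.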